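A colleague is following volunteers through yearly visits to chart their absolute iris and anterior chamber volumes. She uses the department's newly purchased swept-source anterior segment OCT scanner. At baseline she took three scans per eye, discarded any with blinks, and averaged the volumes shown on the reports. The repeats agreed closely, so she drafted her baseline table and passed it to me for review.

Close agreement cannot reveal tissue that all three scans omit. Automatic outlines tend to clip the pigment-shadowed iris root and the pupil margin, which can cost up to roughly a tenth of iris volume on average. The chamber is typically only about 1% too large. She should extend the iris on every slice to the ciliary body junction and pupil edge, get the edits checked, and recompute. Because this scanner's bias is unknown, any shortcut offset must come from paired corrected and automatic volumes in a subset of her own eyes.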